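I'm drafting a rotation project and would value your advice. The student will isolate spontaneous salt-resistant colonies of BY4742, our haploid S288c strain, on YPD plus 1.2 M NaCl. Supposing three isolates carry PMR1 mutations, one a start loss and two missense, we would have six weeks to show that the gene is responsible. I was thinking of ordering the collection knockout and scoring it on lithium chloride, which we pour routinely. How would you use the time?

I would use it to make those three mutations in unevolved BY4742. Your lithium test would look convincing, as the knockout and evolved PMR1 alleles both confer lithium resistance. On high NaCl they go opposite ways: the evolved alleles, start loss included, protect cells, while the knockout grows worse than wild type.

Give the first month to introducing each change at the native locus and verifying it. If a marker stays behind, build a wild-type control with the same insertion. Then have the student spot tenfold dilutions of parent, edited strains, original isolates and knockout on YPD and YPD plus 1.2 M NaCl. An edit that matches its isolate is sufficient for the adaptation.

I expect matches. What would change my mind about a particular allele is an edited strain growing clearly worse on salt than its isolate. I would then look for other contributing mutations, for instance by backcrossing and sequencing pooled spores. Poor growth of the knockout would not move me at all. Write the project around the three edits, and give the knockout one comparison row.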